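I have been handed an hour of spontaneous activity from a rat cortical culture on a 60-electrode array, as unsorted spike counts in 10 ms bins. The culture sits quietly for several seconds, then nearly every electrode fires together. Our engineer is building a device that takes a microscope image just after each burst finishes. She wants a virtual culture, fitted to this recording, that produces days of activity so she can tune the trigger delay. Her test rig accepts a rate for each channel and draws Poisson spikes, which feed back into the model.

Her delay depends on when bursts finish, so I have to preserve whatever finishes them in the model. I will fit a coupled generalized linear model with negative-binomial counts, and her rig would silently change that distribution.

My first instinct is that losing the extra noise would just ignite fewer bursts. But the variance is λ + λ²/r, for mean count λ and shape r, so the excess lies mostly inside bursts. There the rate saturates, which means large counts add little, while runs of zeros can collapse the activity. With unchanged parameters, I should expect her rig to give frequent bursts that last too long. Refitting under Poisson would probably leave very few bursts, because the new couplings apparently cannot sustain them.

I will start with λ = λmax/(1 + exp(−H))^γ, fitting λmax and γ, since an exponential is unlikely to burst. H is the bias plus filtered spikes from other electrodes, minus adaptation. I will fix r near the mean count dividing quiet from bursting, starting at five times the median electrode's mean count.

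In place of self-history filters, I will use adaptation variables, c ← c(1 − dt/τ) + S·dt/τ, where S is the spike count and dt the bin width. About five fitted timescales and gains, shared across electrodes, should supply the pause after each burst.

Then I will run the model on its own spikes and compare burst durations, sizes, intervals and electrode activation order with the recording. Good next-bin prediction would not show that it can burst.

The handover matters most. For every electrode and bin, my code will draw a fresh g from Gamma(shape r, scale 1/r) and pass gλ to her Poisson generator, which restores the negative binomial exactly. The evidence for lengthening is qualitative and comes from one preparation, so if she cannot include g, I will simulate both samplers and give her the measured differences before she tunes anything.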